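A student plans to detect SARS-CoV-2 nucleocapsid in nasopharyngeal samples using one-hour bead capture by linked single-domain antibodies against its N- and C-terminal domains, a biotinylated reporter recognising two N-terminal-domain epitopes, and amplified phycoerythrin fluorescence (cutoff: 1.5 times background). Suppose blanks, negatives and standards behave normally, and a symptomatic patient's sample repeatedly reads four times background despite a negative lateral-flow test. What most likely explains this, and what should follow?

The two tests detect the same protein but have different detection limits. A lateral-flow strip allows brief contact with its capture line and needs enough label to be visible. The bead assay combines an hour of capture, the avidity of linked antibodies and amplified fluorescence, so it can plausibly detect much less nucleocapsid. A signal four times background is comfortably above the cutoff, yet modest enough to fit an antigen concentration that a strip would miss.

A symptomatic patient may also differ from the negative controls by carrying a seasonal coronavirus. However, those nucleocapsids share only roughly a quarter to a third of their sequence with that of SARS-CoV-2, and a false signal would require binding by both the capture reagent and the reporter. Avidity can strengthen weak binding, but cross-recognition on both sides of the sandwich remains unlikely. The much more similar SARS-CoV nucleocapsid is a credible cross-reactant, but that virus is not circulating in people.

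The other difference is the specimen itself. Dividing by background cancels only the nonspecific signal shared with the controls, so unusually thick mucus or antibodies that bridge the reagents could give a repeatable excess. This would have to add three times the normal background and survive washing. Single-domain antibodies lack the Fc region responsible for much classical interference, and swab eluates contain far less antibody than serum, making this a less likely explanation than true antigen.

The most likely reading is a real SARS-CoV-2 infection with nucleocapsid below the lateral-flow detection limit. The sample should be recorded as a presumptive positive and confirmed by validated RT-PCR on the same specimen or a prompt fresh swab, with usual precautions meanwhile. The signal does not establish infectiousness or stage of infection. If PCR is negative, irrelevant-antibody beads and a respiratory virus panel would then be appropriate.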